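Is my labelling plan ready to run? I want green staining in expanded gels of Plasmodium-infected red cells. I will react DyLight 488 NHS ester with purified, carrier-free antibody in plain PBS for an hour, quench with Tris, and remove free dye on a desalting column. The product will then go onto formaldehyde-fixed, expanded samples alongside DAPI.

Best answer. Yes, although choosing a buffer for a reactive stain can also mean choosing what it shows. When this ester is applied directly to such gels, plain PBS favours protein-dense structures, while 3% BSA reveals red cell, parasite and nuclear membranes. Nobody knows why, but subtracting those outlines from DAPI helps to separate crowded nuclei.

For that choice to arise, the reactive dye has to meet a specimen with different structures to label. Yours meets one purified protein in a tube, and is quenched and removed before the gel is involved. The antibody will determine where the fluorescence goes.

Ordinary conjugation practice therefore applies. Keep BSA out of the reaction, where it would consume dye and become labelled itself, and go ahead in plain PBS.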